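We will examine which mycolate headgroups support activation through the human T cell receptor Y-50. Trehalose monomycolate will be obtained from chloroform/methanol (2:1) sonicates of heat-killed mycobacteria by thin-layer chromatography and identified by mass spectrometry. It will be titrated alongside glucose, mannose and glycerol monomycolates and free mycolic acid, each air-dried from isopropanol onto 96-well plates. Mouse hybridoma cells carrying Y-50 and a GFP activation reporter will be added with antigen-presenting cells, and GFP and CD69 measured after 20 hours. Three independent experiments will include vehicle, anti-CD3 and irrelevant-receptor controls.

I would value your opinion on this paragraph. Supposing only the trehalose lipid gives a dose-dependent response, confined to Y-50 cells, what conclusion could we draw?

My first thought is that the trehalose monomycolate comes from bacteria, so something travelling with it on the chromatography plate could be the real stimulus, and identification by mass spectrometry doesn't establish purity. But a mitogen, or an innate stimulus acting through the presenting cells, should also activate the irrelevant-receptor hybridoma, and it doesn't. That also answers the worry that this lipid is itself an adjuvant. I would need a second, Y-50-specific antigen that co-migrates with it and is potent at trace levels. That is possible, but much less likely than recognition of the identified main component.

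Next I wonder whether the delivery method suits all five compounds. Drying onto plastic relies on a lipid surviving evaporation and remaining available for cells to take up and load onto a presenting molecule, here probably CD1b. These are stable, nonvolatile lipids of the kind for which coating is routinely used. Free mycolic acid and the glycerol ester are less polar and may be delivered less efficiently, so I would give their negatives a little less weight. However, glucose monomycolate is a close relative and a well-established CD1b antigen. For delivery to explain the pattern, both hexose esters would have to fail across the entire titration while the trehalose ester succeeded, which I find unlikely.

I would therefore conclude that Y-50 confers recognition of trehalose monomycolate and discriminates between headgroups. Among the compounds and doses tested, trehalose supports activation, whereas glucose, mannose, glycerol and the free acid do not. The glucose comparison is especially informative, because it suggests that the second sugar matters. The paragraph supports that conclusion as written, although it does not identify the presenting molecule or show whether trehalose contacts the receptor directly. Synthetic trehalose monomycolate would be a useful confirmation, and I would expect it to work.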